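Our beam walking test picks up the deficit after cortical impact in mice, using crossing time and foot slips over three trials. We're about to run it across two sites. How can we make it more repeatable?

The biggest gain will come from filming every run and having it scored centrally and blind, since people disagree about what counts as a slip. Define one as the paw leaving the top surface and dropping below the edge, and report contralateral hindlimb slips per step. Agree beforehand how to score falls, dragging and refusals. If scoring must be local, practise on 20 shared videos until the intraclass correlation exceeds 0.8.

Have both beams made in one workshop, keeping the width that already works for you, and match the height, lighting, goal box and camera position. Film side-on at 60 frames per second or more, with a mirror for the far side. Time only the central section, typically 80 cm, and record pauses separately, because hesitation makes crossing time noisier than slips.

Train for three days, until mice cross three times without prompting, then take a baseline. Average your three trials, with a fixed rest of a few minutes and a 60-second cap. Match post-injury days, time of day, strain, sex and age, and share a video of the handling.

Before starting, pilot about six injured and six sham mice per site, comparing lesions too, since surgical differences can look like testing differences. In the main study, randomise every group within each site and include site in the analysis.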